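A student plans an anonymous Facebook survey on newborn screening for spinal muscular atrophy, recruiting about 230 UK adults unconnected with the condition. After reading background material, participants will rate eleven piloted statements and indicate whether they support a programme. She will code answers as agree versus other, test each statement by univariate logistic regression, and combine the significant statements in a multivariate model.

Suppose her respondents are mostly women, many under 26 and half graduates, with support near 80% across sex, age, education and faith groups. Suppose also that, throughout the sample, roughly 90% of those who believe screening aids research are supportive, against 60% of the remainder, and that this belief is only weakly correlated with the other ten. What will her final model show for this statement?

Let's follow one respondent. She clicks through from Facebook, spends a few minutes reading about an unfamiliar disease, rates eleven statements and says whether she supports screening. Her opinion is probably minutes old, and the reading could nudge both answers towards agreement. But we are measuring freshly informed opinion by design, and any nudge is already in our 90% and 60%. If she pauses or tires, we get some noise, also already included.

Could the kind of person who clicks create the association? For that, age, sex, education or faith would have to predict support strongly. Support is flat across them, so the skewed sample limits generalisation without explaining the gap.

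Now we put her in a table. For support to average 80%, about two-thirds must hold the belief. That gives us roughly 138 supporters and 15 others among believers, against 46 and 31 among the remainder. The odds are 9 against 1.5, an odds ratio of 6, about five standard errors from no effect on the log scale.

Could we lose that in the combined model? With only about 46 non-supporters, many predictors will make estimates less stable. But we would need to more than halve the log odds ratio, or more than double its standard error, and weakly correlated statements are unlikely to do either.

So we expect the research statement to remain a significant independent predictor of support, with an adjusted odds ratio of roughly 6 and a 95% interval of roughly 3 to 12, probably somewhat wider after adjustment.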